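Seeing few cells after three rounds of trypsin digestion, a hasty observer might decide that early rhesus placenta has little epithelium to offer. In fact, the richest and purest harvest can come in later rounds, from tissue that was about to be binned.

A similar mistake awaits anyone who feeds cells a fluorescent version of the lipid sulfatide and searches them for breakdown products. Most products have moved into the culture fluid, so breakdown seems slow. Each observer mistakes the portion collected for the whole.

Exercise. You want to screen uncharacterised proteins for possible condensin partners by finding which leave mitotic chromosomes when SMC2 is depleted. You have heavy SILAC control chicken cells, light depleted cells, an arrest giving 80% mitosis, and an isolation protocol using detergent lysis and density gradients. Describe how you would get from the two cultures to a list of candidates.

Solution. Only material that withstands the isolation will be measured. If the groups differ in that ability, absence from the tube will be confused with absence in life. The chromosome band corresponds to the early digests or the harvested cells, and the rejected fractions to everything overlooked. Condensin-depleted chromosomes are probably fragile, and mixing equal cell numbers leaves them underrepresented by about half. Ordinary chromosome proteins would then join your candidate list.

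In the opening examples you can simply collect more, but broken chromosomes would come mixed with cell debris. Nor can you count on histone normalisation to repair the data. Balance the samples after purification instead.

Isolate each population separately under identical conditions, pooling about three preparations apiece. Measure DNA concentration, c, with PicoGreen before adding SDS. Choose a mass, m, that the smaller pool can supply, and combine a volume m/c from each. Confirm core histone ratios near one. Then, with R as light/heavy, rank candidates by log2(R_protein/R_H4), looking for those that fall alongside the known condensin subunits.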